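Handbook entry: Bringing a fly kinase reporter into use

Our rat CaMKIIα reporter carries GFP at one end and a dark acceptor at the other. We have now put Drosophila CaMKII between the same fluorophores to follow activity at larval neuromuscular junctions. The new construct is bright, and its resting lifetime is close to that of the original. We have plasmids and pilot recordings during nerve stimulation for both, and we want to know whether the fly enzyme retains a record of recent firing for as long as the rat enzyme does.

Establish that each reporter forms holoenzymes before comparing the recordings. Tags tolerated by one CaMKII can disrupt a relative, as appears to happen when the Green Camuiα design is moved to β. Neighbouring subunits sustain activity by phosphorylating each other, so poor assembly should shorten responses and weaken their buildup. Normalization cannot repair that.

1. Express each reporter and a singly GFP-tagged version of the same kinase separately in HEK293 cells for two days. The fly reporter needs a fly reference because the proteins may naturally differ in size.

2. Sonicate in buffered saline and ultracentrifuge. This removes debris while leaving soluble complexes.

3. Run the supernatants on a Superose 6 size-exclusion column, detecting fluorescence with 475 nm excitation and 507 nm emission. This is the most informative step. Assembled reporter elutes near its reference, and the areas of later peaks estimate the share of smaller species.

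4. Run a denaturing gel, because cleavage also produces late peaks.

5. Cross-check lysates and a monomeric control by fluorescence correlation spectroscopy, which needs no column. Fit G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)], where T is diffusion time and w and z are lateral and axial focal radii measured with beads. With two-photon excitation, D = w²/(8T). Expect roughly 10 µm²/s for holoenzymes and 60 µm²/s for truncated monomers, but rely on your controls. One fitted value can conceal a mixture.

6. Test mutants to establish what the signal means. Blocking calmodulin binding should abolish it, and removing the autophosphorylation site should speed its decay.

7. If assembly is poor, change linkers or tag positions, or titrate in untagged subunits. Repeat sizing and imaging, since a difference that vanishes with repair points to an artefact. Calibrate amplitudes separately.

Until these checks pass, record a difference between reporters, with assembly as a possible cause. Lysate evidence is indirect, and native subunits might partly restore assembly in larvae.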